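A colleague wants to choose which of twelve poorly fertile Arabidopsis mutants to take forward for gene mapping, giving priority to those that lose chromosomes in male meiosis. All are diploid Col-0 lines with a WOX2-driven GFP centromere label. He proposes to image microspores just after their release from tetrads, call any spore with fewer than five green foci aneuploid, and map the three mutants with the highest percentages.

This plan could classify almost every spore as aneuploid. Newly released microspores typically show one green dot even without a transgene. That dot is gone by the mid-uninucleate stage, and the label does not appear until the late uninucleate stage. His ranking would say little about meiosis.

He should start with nontransgenic plants and the fertile reporter parent, imaged alike from tetrads to binucleate spores, since other labs' outcomes are mixed. The scoring stage must leave nontransgenic spores without dots and give five in most parental nuclei, with no higher counts. Late uninucleate spores are the first candidate.

The threshold also needs changing. Even at that stage, something like 15% of spores from normal plants fall below five. He should score full nuclear stacks, in three replicates of at least 100 spores per line, and look for a downward shift relative to the parent. Meiosis II spreads or micronuclei in tetrads can then confirm the losses.

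I recommend restaging the screen and mapping only mutants whose excess of low counts is confirmed.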